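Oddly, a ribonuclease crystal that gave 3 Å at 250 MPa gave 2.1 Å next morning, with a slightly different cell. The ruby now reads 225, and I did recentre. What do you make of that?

My best bet is that the lattice relaxed overnight into better ordered packing, which would explain both changes. I'd separate the possibilities in this order.

1. Collect a full dataset now, while it gives 2.1 Å.
2. Shoot a few positions, including yesterday's, at the original orientation and exposure. If only some are good, recentring probably found a better or undamaged region, or corrected a partial miss.
3. Return to 250 MPa. Prompt deterioration suggests a packing transition between the two pressures, while unchanged quality favours slow annealing.

Losing 25 MPa overnight is ordinary gasket relaxation, and should lengthen the axes by only about 0.1%, so a much larger change supports repacking. With the next crystal, compare images immediately and after a few hours at pressure, reading the ruby each time.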